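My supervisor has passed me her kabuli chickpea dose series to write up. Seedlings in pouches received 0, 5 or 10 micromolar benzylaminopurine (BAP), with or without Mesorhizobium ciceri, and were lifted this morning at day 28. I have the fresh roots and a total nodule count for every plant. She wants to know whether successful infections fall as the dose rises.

Normally I would halve each nodule and count the pink ones, but mature BAP-induced chickpea pseudonodules can be pink without rhizobia, which could mask a decline. Peripheral vascular bundles cannot separate them either. Instead I will stain central sections, pink specimens included, in 0.05% toluidine blue at pH 4.4. Infection requires enlarged central cells that are dark purple inside, whatever their walls show. How often colour misleads on inoculated roots is unknown, so I will record both scores, using BAP-only and bacteria-only plants as references.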